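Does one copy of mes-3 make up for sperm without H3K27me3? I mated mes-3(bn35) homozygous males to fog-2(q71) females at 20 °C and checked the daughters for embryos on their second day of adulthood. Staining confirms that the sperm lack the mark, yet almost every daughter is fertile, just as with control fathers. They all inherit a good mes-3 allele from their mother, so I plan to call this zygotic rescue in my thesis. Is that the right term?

Best answer: Your cross cannot establish rescue. The defect is reported to depend on mothers carrying both mes-3/+ and homozygous fem-2(ts), and yours have neither. With such mothers, most daughters are sterile despite having a good allele.

Repeat with mes-3/hT2-GFP; fem-2(b245ts) mothers, feminized by moving their own mothers to 24 °C as L4s. Keep fathers, matings and broods at 15 °C, and include heterozygous fathers as controls. Once only unmarked sperm gives high sterility, change the feminizing mutation and rearing temperature separately, since neither dependence is well documented.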